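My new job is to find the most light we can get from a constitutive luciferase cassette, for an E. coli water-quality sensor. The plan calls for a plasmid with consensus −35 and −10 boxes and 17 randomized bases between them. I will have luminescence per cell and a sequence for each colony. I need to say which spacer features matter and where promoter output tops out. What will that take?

Colonies from a near-optimal promoter library can be a heavily biased sample of the design. With mVenus on p15A, most carry the extended −10 motif, which chance would give one in sixteen. Whether luciferase behaves that way isn't established, so I have to check.

Could I just compare bright wells with dim ones? No, because enrichment shared by both would be invisible. Could I ease the load with a weak ribosome binding site? I can't count on that, since it brings out no stronger promoters with the fluorescent reporter.

So I need outside references. I'll clone my pool with and without boxes, plus a 15 bp spacer library, and count colonies from equal DNA amounts and the same competent cells. Then I'll sequence each set and compare motif frequencies, position by position, with each other and with chance.

Matching yields and composition let me proceed normally. Skew without a promoter sends me back to synthesis or cloning, and low yield alone means reassembling. If only my main library is skewed, I'll treat it as selected, avoid equating common motifs with strong ones, and report my brightest clone as a lower bound on what is possible.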